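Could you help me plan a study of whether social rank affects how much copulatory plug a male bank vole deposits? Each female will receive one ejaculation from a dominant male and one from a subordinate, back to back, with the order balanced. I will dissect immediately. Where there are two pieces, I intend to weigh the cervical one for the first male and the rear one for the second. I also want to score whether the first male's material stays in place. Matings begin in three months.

Change the assignment rule before you start. When a mixed plug splits, the cervical piece holds protein from both males, while the rear piece holds only the second male's. Your rule would credit the first male with some of his rival's deposit. Unbroken plugs can be mixed too. On your schedule, expect about a quarter of plugs to be mixed and the remainder to be entirely the second male's.

Other approaches might serve equally well, but here is what I would do.

1. Give one male of each pair a diet in which half the lysine is carbon-13 labelled, for at least 40 days. Give his rival a matched unlabelled diet, and balance the label across ranks.
2. Confirm full labelling in plugs from single matings.
3. In the main trials, weigh every plug or piece, sample both ends, and digest the samples with trypsin.
4. Measure the heavy (H) and light (L) signals of an abundant plug peptide with one lysine by mass spectrometry. The labelled male's share is H / [0.5(H + L)]. Check it against other peptides. It describes only the protein sampled, so do not multiply it by plug weight.
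5. Assign plugs confirmed as one male's to that male. For mixed plugs, enter both males' masses as missing and report how many there were. Keep these trials in the retention analysis, since they show that first-male material stayed.
6. Collect reference plugs from single matings after at least seven days' rest, and weigh the seminal vesicles at the end. Males with heavier glands make heavier plugs, but confirm this in your colony before using gland mass as an index. Neither measure tells you what a male put into a mixed plug.

You have time for the feeding period, so order the diets now and base the rank comparison on plugs of confirmed origin and the checked gland index.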